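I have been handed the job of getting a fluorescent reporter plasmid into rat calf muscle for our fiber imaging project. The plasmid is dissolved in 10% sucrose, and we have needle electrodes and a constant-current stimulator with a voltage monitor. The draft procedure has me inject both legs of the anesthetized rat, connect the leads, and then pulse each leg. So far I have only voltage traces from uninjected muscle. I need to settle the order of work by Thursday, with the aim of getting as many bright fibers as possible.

My first instinct is to follow the draft and let the DNA spread while I sort out cables. But the sucrose is there to lower conductance, G, which raises the field at fixed current because V = I/G. Living muscle soon undoes that. In mice, nearly half the drop disappears within a minute and all of it by five, and a minute's wait can cost about half the expression.

So I will finish one leg before injecting the other. I will measure baseline G = I/V with the final electrodes and settings, arm the stimulator with room for twice the baseline voltage, inject, and pulse at once with the electrodes centered in the bolus. Mounting them on the injection needle should help. I will log the delay and keep it the same throughout.

The delivered current and voltage give me G_pulse, and G_baseline/G_pulse approximates my field gain. A ratio of one or less means checking timing, placement and leakage.

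The mouse evidence is thin, and rats may differ, so I will first compare conductance and fluorescence after zero, one and five minutes in separate muscles.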